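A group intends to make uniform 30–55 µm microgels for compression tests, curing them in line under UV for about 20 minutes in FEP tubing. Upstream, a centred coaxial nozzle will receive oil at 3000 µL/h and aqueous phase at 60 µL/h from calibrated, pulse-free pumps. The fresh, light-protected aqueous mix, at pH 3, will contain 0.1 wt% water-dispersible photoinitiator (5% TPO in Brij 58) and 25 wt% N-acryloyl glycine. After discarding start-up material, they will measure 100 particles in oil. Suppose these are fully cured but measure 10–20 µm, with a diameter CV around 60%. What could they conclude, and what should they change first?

Could 30–55 µm drops simply have shrunk? At 25 wt% monomer, even losing all the water would leave diameters around 60% of the original, roughly 18–33 µm, and uniform shrinkage would not create a 60% CV. Calibrated, pulse-free pumps and discarded start-up material remove the obvious flow disturbances. A fresh, light-protected mix makes polymerization in the syringe unlikely, and coalescence in the tubing would broaden the distribution by making particles larger.

Small and widely scattered sizes point instead to the way the liquid breaks up. With oil flowing fifty times faster by volume, viscous drag can draw the aqueous phase into a fine thread unless interfacial tension is strong enough to pinch off regular drops. That makes me look again at the initiator. If it is only 5% TPO, the rest contributes about 0.095 wt% Brij 58, or roughly 0.8 mM, well above its critical micelle concentration. The group is adding a substantial dose of surfactant along with its initiator. This can lower the tension and, when swept toward the tip of a forming drop, promote tip streaming or irregular jetting.

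The monomer may be somewhat surface active too, but it is small and polar, so Brij is the stronger suspect. Still, cured particles record only the end result. The group could conclude that the chemistry cures and that this formulation at these flows fails to give uniform drops. They could not conclude that the monomer is unsuitable, or that Brij has been proved responsible.

Slowing the oil is easy and might restore dripping, but it also alters the UV exposure and leaves the surfactant tied to the initiator dose. Removing the Brij tests the likely cause more directly.

I would first substitute a surfactant-free, water-soluble initiator such as LAP, keeping the flows unchanged, and watch the nozzle during that run. If it drips regularly, they can keep the formulation and tune the size by flow. If a thread persists, they should reduce the oil rate until dripping begins.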